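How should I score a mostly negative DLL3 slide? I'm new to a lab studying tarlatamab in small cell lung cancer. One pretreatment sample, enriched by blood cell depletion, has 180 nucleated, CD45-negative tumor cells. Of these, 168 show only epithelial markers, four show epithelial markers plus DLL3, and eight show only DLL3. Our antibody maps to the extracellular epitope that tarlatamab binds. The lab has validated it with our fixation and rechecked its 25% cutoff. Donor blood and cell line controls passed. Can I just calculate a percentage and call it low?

The usual approach is to calculate the positive fraction and read a small value as little target, and its weakness is that the stain may recognize a different part of the protein from the drug. With an antibody against DLL3's cytoplasmic tail, altered splicing may remove the signal while sparing tarlatamab's site, and control lines would still look perfect. Evidence for this is limited, but it is why a negative tail stain calls for extracellular staining and transcript sequencing.

Your antibody maps to the drug's epitope, so that mismatch is absent. You can score the slide normally.

1. Use the positivity threshold established from healthy donor blood, and leave it fixed while you review the patient's images.

2. Confirm that each counted object is an intact, nucleated cell without leukocyte staining. Keep the eight DLL3-only cells, since DLL3-positive tumor cells often lack epithelial markers. Dropping them would discard two thirds of your positives.

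3. Add up the positive cells. Four double-positive cells plus eight DLL3-only cells give 12.

4. Divide by all tumor cells. Twelve divided by 180 is about 6.7%.

5. Compare that with your cutoff. A 25% threshold is still provisional as a predictor of benefit, but your lab has rechecked it for this antibody, and your value falls well beneath it.

6. Write the result as: "DLL3-low. An antibody sharing tarlatamab's epitope stained 12 of 180 circulating tumor cells (6.7%)."

You don't need a second domain stain or a splicing assay, and there is no reason to describe the drug's binding site as unassessed.

The ordinary limits still apply. Very sparse protein may escape detection, and tumor deposits that shed few cells may differ from your sample. A low score is unfavorable on average, but it does not settle what will happen to an individual patient.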